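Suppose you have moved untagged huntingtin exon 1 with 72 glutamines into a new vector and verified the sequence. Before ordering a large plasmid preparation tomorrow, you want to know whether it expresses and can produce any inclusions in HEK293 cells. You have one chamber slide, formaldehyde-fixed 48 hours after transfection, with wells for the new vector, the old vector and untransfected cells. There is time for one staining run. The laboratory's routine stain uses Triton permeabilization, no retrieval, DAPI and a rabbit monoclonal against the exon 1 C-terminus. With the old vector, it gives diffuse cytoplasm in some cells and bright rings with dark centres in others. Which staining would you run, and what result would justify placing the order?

Your decision tomorrow needs only two things, evidence that the new vector makes the protein and evidence that some cells form inclusions. Since the protein is untagged, both depend on the antibody, so the rings from the old vector deserve a moment's thought.

A compact polyglutamine inclusion can exclude antibody or bury its epitope, leaving a stained surface around a dark core. That is the most likely explanation for your rings. It would matter if you were measuring the protein inside inclusions, but a labelled shell is enough to show that one is there.

A ring could instead be diffuse cytoplasm surrounding a nucleus, but DAPI will reveal that. A vacuole could also look dark, although it should not have a rim much brighter than the surrounding cytoplasm. Endogenous huntingtin and nonspecific binding are covered by the untransfected well. Forty-eight hours could be early for a weaker vector, but it is usually a reasonable interval for 72 glutamines in these cells, and the old vector provides a direct comparison.

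Retrieval with formic acid might expose the cores, but it could also lift cells or alter the diffuse signal, and you have no spare slide. Switching to a polyglutamine antibody offers little, since that epitope is especially likely to be buried. Either change would sacrifice a familiar positive control for detail you do not need.

I would run the routine stain unchanged on all three wells and image them with identical settings. Place the order if the new vector gives signal clearly above untransfected cells and at least several cells contain bright rings or compact puncta like those from the old vector, checking that the dark centres are not DAPI-positive nuclei. The frequencies need not match, but diffuse staining alone would establish only expression. I am confident this stain can answer your question, and I think the new vector will probably pass.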